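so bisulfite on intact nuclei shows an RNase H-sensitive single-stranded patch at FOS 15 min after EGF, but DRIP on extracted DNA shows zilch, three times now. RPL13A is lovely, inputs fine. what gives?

Most likely the freshly induced FOS hybrid is short or depends on supercoiling, and falls apart during extraction and digestion. RPL13A is very stable, so it won't reveal that loss.

First check your restriction map, though. A cut within the patch, or between it and your amplicon, could erase the signal, and new primers or enzymes would fix that. Also count the bisulfite molecules carrying the patch, since a few percent may be below DRIP's background.

Then try catching the hybrid before extraction: fix on the dish with 1% formaldehyde for ten minutes and ChIP tagged, inactive RNase H1, with and without EGF. Include EGF-treated empty-vector cells, since heavy transcription alone can give ChIP signal. MapR is an alternative that needs no cell construct. Confirm FOS induction in a parallel dish.

Repeat DRIP only if the map shows a problem, lysing directly on the dish at 15 minutes, staying at or below 37°C and omitting RNase A. A negative DRIP doesn't overturn your bisulfite result.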